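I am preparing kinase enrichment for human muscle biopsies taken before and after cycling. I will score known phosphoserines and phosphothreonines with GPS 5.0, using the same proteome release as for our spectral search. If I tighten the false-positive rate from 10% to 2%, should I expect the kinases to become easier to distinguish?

Mismatched residue numbering is a common concern, but your single proteome release removes it.

You are counting on smaller sets being more distinctive, which can fail if their best-scoring members are held in common. Unshared sites then vanish fastest, and overlap increases. GPS 5.0 tyrosine kinases show such an increase, possibly because their top predictions converge on well-studied sites.

Your sites, though, go to the serine/threonine models, and on human data those become less overlapping as the cutoff tightens. So yes, expect fewer substrates per kinase and fewer kinases that strongly resemble another, although some may stay similar. Go ahead with 2%, the usual high-stringency setting for this class, and use those sets to compare the biopsies.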